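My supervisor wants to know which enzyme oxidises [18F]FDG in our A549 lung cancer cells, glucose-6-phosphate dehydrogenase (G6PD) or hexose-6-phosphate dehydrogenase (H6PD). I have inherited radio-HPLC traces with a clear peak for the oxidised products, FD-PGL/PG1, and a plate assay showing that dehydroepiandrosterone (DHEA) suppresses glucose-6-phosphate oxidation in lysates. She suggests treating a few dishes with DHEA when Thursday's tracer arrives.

What would I conclude if the peak survived? I would be tempted to credit H6PD, and I could easily be wrong. DHEA can enlarge this peak and roughly double or triple uptake, even in cells where silencing G6PD removes most of the peak and silencing H6PD does little. The more specific G6PDi-1 can raise both too, so two drugs could agree and still mislead me.

The assignment therefore has to rest on knockdowns. I need separate G6PD, H6PD and control transfections about 72 hours ahead, with blots for both proteins. I will label the living cells for an hour in 1 g/L glucose, divide the FD-PGL/PG1 area by the summed peak areas, and multiply by uptake per cell. I will name an enzyme only if losing it shrinks the peak.

The inherited assay needs extending as well, since inhibition may depend on the substrate. I will run FDG-6-phosphate beside glucose-6-phosphate, each with and without DHEA.

The evidence here is thin and other groups' results vary, so these dishes must establish the direction for A549.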